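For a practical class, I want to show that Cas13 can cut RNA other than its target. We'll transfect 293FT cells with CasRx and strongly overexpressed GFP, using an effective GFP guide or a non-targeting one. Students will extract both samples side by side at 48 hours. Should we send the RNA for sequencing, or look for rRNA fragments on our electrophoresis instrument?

RNase from beginners' hands is the obvious fear, but the controls extracted alongside will expose that. A subtler issue is reliance on one product, which hides any activity that doesn't happen to make it. This spoils comparisons between Cas13d orthologs: DjCas13d dysregulates hundreds of genes without fragmenting rRNA, possibly because it prefers other substrates, and so can look safer than a cleaner enzyme.

That error needs an enzyme that fails to give the product. Your only enzyme is CasRx, which is known to give it, and you aren't ranking anything. Use electrophoresis. Have the students look for two fragments below the 28S band with the GFP guide, absent from the control. That demonstrates cutting beyond the target.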